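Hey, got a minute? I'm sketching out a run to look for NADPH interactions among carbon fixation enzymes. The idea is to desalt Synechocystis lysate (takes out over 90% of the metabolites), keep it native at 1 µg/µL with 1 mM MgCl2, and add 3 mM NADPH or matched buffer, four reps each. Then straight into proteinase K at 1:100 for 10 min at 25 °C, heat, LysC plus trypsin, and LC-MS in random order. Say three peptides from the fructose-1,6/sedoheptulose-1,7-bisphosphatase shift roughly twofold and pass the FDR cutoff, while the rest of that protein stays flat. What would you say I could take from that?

Native lysate still has working enzymes, so I'd ask whether something made from NADPH could cause the shift. But desalting removes most of their co-substrates, the extract is dilute, and you're allowing only ten minutes while proteinase K chews away. Even at a rough 10 nmol/min/mg, you'd convert just 0.1 mM of your 3 mM, so turnover is an unlikely explanation.

I'd take it that NADPH locally changes the bisphosphatase's protease accessibility, through binding or a conformational change. The flat remaining peptides argue against abundance or loading differences. That's a good candidate interaction. Map the three peptides onto the structure, then assay purified enzyme with NADPH to see whether it acts directly and changes activity.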